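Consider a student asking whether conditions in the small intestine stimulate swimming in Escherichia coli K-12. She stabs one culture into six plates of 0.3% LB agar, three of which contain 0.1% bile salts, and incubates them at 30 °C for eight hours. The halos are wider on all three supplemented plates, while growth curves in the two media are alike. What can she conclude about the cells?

A halo's width depends on both the swimmers and the gel resisting them. Even 0.1% bile salts can soften 0.3% agar, so she has shown only increased spreading. Evidence for softening is limited and qualitative, but she can check by comparing how far identical beads sink into uninoculated plates.

To remove this confound, she should grow cells to mid-log phase with and without bile, wash gently, inoculate identical bile-free plates immediately, and measure early. Equal halos could mean the response faded after washing. Filming cells kept in each broth therefore provides the strongest test of swimming.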